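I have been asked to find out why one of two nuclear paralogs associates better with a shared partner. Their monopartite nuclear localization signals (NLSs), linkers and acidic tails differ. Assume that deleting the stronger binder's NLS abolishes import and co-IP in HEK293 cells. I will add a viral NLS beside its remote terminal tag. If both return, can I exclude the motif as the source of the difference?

My manipulation would do two things at once: remove a feature and create something that might cover for it. An unchanged outcome would then understate the original's contribution. I am reminded of yeast that cannot divide their mitochondria. They form mitochondrial nets that retain protein aggregates in the mother cell, so division looks irrelevant to retention.

My version of the net would be the viral signal. It might bind where the native motif did, although such mimicry hasn't been demonstrated. I could end up wrongly attributing the paralogs' difference to their tails or linkers.

So I couldn't exclude it, since rescue from a remote site doesn't establish an import-only function. I'll omit the extra NLS and mutate just the third core residue, which importin largely tolerates, to alanine and separately to the weaker paralog's residue, if that differs. After confirming nuclear localization, I'll compare co-IPs with wild type and the deletion. I'll also give the weaker paralog the stronger one's motif. A gain there would be supportive and a failure would say little, but my main evidence would be a point mutant that remains nuclear and loses association.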